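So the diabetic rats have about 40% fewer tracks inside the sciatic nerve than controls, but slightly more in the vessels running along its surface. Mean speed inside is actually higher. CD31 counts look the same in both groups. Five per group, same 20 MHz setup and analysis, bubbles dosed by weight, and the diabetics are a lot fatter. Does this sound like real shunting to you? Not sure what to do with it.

Possibly, but I'd suspect detection bias first. Extra fat weakens echoes, and dosing by weight raises bubble concentration because fat adds little blood volume. Both can hide small, slow vessels, raising mean speed while surface counts climb. CD31 can't settle it because it also labels unperfused vessels.

If frames hit a detection cap, bright surface vessels may crowd out dim interior bubbles. Rerun uncapped to check. That admits false detections, so suppress clutter and noise before localizing for measurement.

Compare speed histograms per rat, normalizing counts to adjacent muscle at the same depth. Losing slow tracks in muscle too suggests artifact or systemic disease. Then degrade the control data to diabetic signal-to-noise levels and see whether the pattern appears.

If a nerve-specific deficit survives, repeat with dosing by lean mass and matched limb temperature, and give lectin before collection. Fewer lectin-positive endoneurial vessels would support reduced perfusion. Calling it shunting also needs evidence of increased bypass flow, such as faster epineurial veins.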